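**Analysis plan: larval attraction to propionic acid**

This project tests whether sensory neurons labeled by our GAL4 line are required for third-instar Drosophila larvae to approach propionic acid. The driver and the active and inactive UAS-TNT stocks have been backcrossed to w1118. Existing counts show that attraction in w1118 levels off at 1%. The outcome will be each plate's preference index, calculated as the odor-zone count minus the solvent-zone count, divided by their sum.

Inactive TNT is an insufficient control, because the active strain may reduce attraction without GAL4, even after backcrossing. Evidence for this is limited, so we will check our stocks.

We will pilot both driverless TNT genotypes and driver with inactive TNT at several concentrations, including 1% and 5%. The lowest giving robust, similar attraction in all three will be fixed before silenced larvae are tested.

All four genotypes will then run together. We will claim a requirement at that dose only if silenced larvae score significantly below both driverless active TNT and driver with inactive TNT.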